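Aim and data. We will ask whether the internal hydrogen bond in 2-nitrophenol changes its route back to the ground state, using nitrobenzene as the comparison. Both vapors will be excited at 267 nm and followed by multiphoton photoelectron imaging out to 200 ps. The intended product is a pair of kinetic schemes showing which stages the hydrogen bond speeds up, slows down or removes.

Required measurement. Neither scheme will be fixed until we have broadband transient absorption at the same pump wavelength. Multiphoton ionization misses a picosecond step in both molecules, so imaging alone would compare two incomplete pathways. We will probe 340–750 nm in hexane and isopropanol, starting near 10 mM, and expect nitrobenzene's step at around 5 ps.

Classification. Shifting or narrowing bands will first be modeled as cooling. An additional decay and matching rise with constant shapes will favor an intermediate, whose ionization channels we will calculate. If nothing additional appears, rapid decay will remain a candidate.

Follow-up. We will request extreme ultraviolet measurements at high binding energies only if spectra and calculations both indicate a state beyond our probe's reach. Such probing reveals picosecond dynamics in 2-nitrophenol with a different pump wavelength, but whether it retrieves nitrobenzene's step is an open question.

Decision. Imaging will supply the femtosecond singlet comparison. Because lifetimes depend strongly on the surroundings, we will consider a hydrogen-bond explanation only for differences measured in the same medium by the same technique.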